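A factor that acts only with a stress or cue looks unimportant when that partner is missing. Mammary cells carrying oncogenic RAS can form colonies in supplemented agar whether or not they retain the tumour suppressor p53. Withholding supplements for three days exposes its restraint, possibly by stressing the cells.

Likewise, deleting the Aspergillus enzyme Och1 seems harmless to its protein-linked sugars in minimal medium. In complex broth, which probably induces the gene, the parent makes chains that the mutant lacks.

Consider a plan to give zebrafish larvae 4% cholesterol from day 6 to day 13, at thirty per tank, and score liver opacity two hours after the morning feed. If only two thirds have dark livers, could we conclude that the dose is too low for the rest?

The verdict would rest on a single undemanding condition, which can conceal a real effect. Regular meals stand where the supplements or minimal medium stood, and cholesterol is the factor being underrated. Clear larvae may well be responders, and even 8% cholesterol leaves a similar fraction clear when recently fed.

What helps is a fast of about 48 hours, possibly because it redistributes fat. Stopping at 24 gains little. Keep the dose at 4%, remove all food after the morning meal on day 13, and image on day 15 beside equally fasted plain-diet siblings. Report the outcome as fasting-associated steatosis, giving the fast's length.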